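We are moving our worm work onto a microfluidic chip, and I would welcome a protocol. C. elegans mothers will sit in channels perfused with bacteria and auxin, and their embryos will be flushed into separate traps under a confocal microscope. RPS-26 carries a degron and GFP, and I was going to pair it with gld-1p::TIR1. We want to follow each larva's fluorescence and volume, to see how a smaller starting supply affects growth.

Build the chip experiment around sun-1p::TIR1. On plates, dosing those mothers yields hatchlings with less RPS-26 and slower initial growth. A gld-1p line yields hatchlings with normal levels, even at 1 mM auxin. That contrast involves only one line of each, on different regimens, but plan for it on the chip too. Better optics cannot rescue an experiment with undepleted larvae.

1. Keep mothers well fed at 25°C, with no auxin before L4.
2. Perfuse 250 µM IAA for 24 hours. This is the plate dose, so treat it as a starting value and run a plate group alongside.
3. Give parallel channels of the same strain no auxin.
4. Flush embryos into auxin-free traps.
5. Measure GFP per pixel in many larvae as they hatch. Aim for about a tenth below controls, adjusting auxin as needed.
6. Image at 10-minute intervals and calculate growth over roughly hours 2.5 to 6, since larvae largely recover during L1.

If only the plate group is depleted, adjust delivery on the chip. Begin the full runs when chip-born hatchlings show the drop.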